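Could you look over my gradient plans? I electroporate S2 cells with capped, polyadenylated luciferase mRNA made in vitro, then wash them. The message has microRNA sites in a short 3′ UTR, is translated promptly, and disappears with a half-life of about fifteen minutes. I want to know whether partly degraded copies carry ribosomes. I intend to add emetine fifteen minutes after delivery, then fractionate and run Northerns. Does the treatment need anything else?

Decay fragments are hard to see when ongoing transcription keeps replacing the full-length message. For an unstable reporter expressed from DNA, that is a reason to give actinomycin D for about one half-life before emetine. Your RNA, however, arrives in a single dose, and the cells have no template for making more. By fifteen minutes, the pool has already been decaying without replacement for about one half-life. A transcription inhibitor would have no supply to cut off.

Go ahead as planned. Give emetine at 100 µg/mL for ten minutes, lyse in hypotonic buffer containing 0.2% Triton X-100, and separate the cleared lysate on 15–40% sucrose. Hybridize with probes for each end of the luciferase coding region. Shorter polysomal species that retain only the 3′ end would fit 5′ to 3′ decay behind ribosomes.

Include RNA with mutated sites, which should yield far fewer fragments. To test whether heavy sedimentation reflects translation, substitute five minutes of harringtonine at 2 µg/mL for emetine and look for movement toward lighter fractions.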